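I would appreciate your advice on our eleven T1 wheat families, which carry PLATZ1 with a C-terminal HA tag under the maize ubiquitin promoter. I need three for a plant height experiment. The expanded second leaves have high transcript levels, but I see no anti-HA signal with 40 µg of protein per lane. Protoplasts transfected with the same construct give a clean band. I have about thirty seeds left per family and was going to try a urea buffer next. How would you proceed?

Change the tissue first. PLATZ1 appears to be cleared by the proteasome in expanded leaves, and urea cannot extract what is already gone. Your transfected cells probably show it because they carry so much plasmid.

Sow and genotype more seed, reserving some positive plants for propagation because sampling kills the shoot. At about four leaves (Waddington 3), strip the leaves away and take the apex together with the unelongated nodes below it. Stems with their nodes at the start of elongation are also suitable.

Begin with a couple of families, loading apices, leaves, equivalent nontransgenic samples and your protoplast control. Look for 32 kDa. Once that works, choose your three by comparing all eleven in that tissue at an identical stage.

Meanwhile, split leaf protoplasts from a stable plant between 50 µM MG132 and DMSO, and collect at zero, two and four hours. Signal confined to the MG132 samples would support turnover.

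Before interpreting height, check mutant rescue or include untagged PLATZ1. A C-terminal tag may reduce its activity, and band strength is not known to predict stature.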